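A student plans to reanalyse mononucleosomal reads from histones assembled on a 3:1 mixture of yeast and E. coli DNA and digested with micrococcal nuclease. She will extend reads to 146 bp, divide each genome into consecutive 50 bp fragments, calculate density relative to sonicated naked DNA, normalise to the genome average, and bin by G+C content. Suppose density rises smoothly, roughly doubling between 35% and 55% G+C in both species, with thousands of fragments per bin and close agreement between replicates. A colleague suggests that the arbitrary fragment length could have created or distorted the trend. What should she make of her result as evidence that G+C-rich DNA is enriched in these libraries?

Consider what one DNA molecule goes through. It competes for histones, wraps or stays bare, meets the nuclease, and survives as a roughly 146 bp piece if protected. It never encounters the 50 bp boundaries, which are drawn after sequencing. Those windows sample about a third of a footprint, so they blur the relationship and can change its slope. To manufacture a smooth doubling, however, their placement would have to track both composition and coverage throughout two unrelated genomes. A fixed grid has no way to do that, and the naked DNA is counted on the same grid.

The minutes spent in nuclease matter more. The enzyme prefers A/T-rich sites, so an A/T-rich molecule may be wrapped successfully and still be nibbled or lost before recovery. Sonicated DNA never faces that selection. This could contribute appreciably to the trend, but it concerns the cause of the enrichment, which would still be present in the libraries.

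She should take the result as good evidence that G+C-rich DNA is enriched in these libraries, roughly twofold between 35% and 55% G+C at this window size. Replotting with 146 bp windows should preserve the rise. Attributing it all to histone preference would be a further claim, needing a nuclease-digested naked DNA control.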